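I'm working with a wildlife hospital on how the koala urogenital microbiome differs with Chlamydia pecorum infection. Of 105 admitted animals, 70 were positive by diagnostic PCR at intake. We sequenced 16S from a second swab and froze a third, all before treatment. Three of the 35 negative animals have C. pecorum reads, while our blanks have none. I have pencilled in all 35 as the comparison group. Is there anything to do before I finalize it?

Test the frozen swabs from those three before calling them uninfected. Intake PCR needs fewer organisms than sequencing, but its swab may have missed them. With two-thirds of animals infected, even 95% clinical sensitivity leaves roughly one negative in eleven infected, which matches your count.

Use separate extractions and replicate C. pecorum qPCR. Add blanks and koalas negative by both methods, since similar positivity there would undermine the result. Count confirmed animals as infected and report the analysis under both sets of labels. I cannot predict the confirmation rate in koalas, so let the qPCR decide.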